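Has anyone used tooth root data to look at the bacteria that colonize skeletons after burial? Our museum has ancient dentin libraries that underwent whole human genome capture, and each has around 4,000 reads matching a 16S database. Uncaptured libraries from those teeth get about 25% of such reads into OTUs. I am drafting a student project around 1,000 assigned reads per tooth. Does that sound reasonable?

Expect nearer 150–300, which may be too few to profile. Multiply your 4,000 matches by 0.25, then by 0.15–0.3 to allow for poorer OTU assignment in captured dentin.

Even calculus can lose about half its assignment rate, despite staying under 1% human, keeping its 16S share, and yielding longer human fragments. Its phylum profiles stay similar, but don't assume that for dentin.

These factors have little data behind them. Put several captured and uncaptured pairs through one workflow, then compare assignment rates and equally rarefied profiles before promising the project.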